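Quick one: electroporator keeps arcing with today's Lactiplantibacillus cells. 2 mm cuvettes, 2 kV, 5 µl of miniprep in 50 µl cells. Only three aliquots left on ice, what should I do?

The likeliest cause is salt, from that much miniprep or from incompletely washed cells.

1. Pulse 50 µl of your electroporation buffer in a fresh, cold cuvette. If it arcs, replace the buffer or cuvette batch.
2. Try one aliquot with just 1 µl of DNA, ideally dialysed for 20 minutes on a 0.025 µm membrane floating on water. Tap out bubbles and dry the outside. Your 2 kV is reasonable at 25 µF and 200 to 400 Ω.
3. If that arcs, wash the remaining cells twice in 1 ml of ice-cold 0.5 M sucrose with 10% glycerol, resuspend each aliquot in 50 µl, and try one at 1.7 kV.

Recover immediately in MRS with sucrose for two to three hours. Plate the arced samples too, since they sometimes give colonies.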